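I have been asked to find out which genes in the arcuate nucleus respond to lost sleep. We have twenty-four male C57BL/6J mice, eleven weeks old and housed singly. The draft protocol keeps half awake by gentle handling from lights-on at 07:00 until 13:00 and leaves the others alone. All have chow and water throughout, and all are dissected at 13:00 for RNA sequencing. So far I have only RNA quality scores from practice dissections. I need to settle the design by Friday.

The arcuate nucleus senses energy stores, and a full hopper won't guarantee that my groups are equally nourished. Mice kept up through those hours can lose about 5% of their weight, so I could end up labelling hunger genes as sleep genes. Findings are mixed between labs, and intake may stay flat or more than double. I need to see what ours do first.

I'll weigh pilot mice at 13:00 on two baseline days and again after handling or rest, calculating each animal's change from its own baseline mean. I'll also measure chow eaten, subtracting spillage.

If the handled mice eat more, I'll match intake or take food from both groups. The weights still matter, since a mouse can eat extra and remain in deficit.

If weight drops, pair-feeding won't be enough, because a ration that sustains a sleeping mouse may leave an awake one short. In that case I'll proceed as follows.

1. I'll run three groups in home cages with water: undisturbed with chow, handled with chow, and undisturbed without chow from 07:00 to 13:00.
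2. I'll pilot that fast and adjust it until its weight loss matches that of handling. I'll record sleep too, since hunger can keep mice up.
3. To approximate the shortfall, I'll fit hourly baseline data to intake = a + b × minutes awake, then sum predicted minus observed intake over the six hours.
4. If numbers allow, I'll add handled mice given palatable food and sleeping controls on that diet, confirming that it prevents the loss.
5. I'll collect everything at 13:00 without refeeding and assay corticosterone. Both fasting and handling raise it, and handling stress remains uncontrolled.

My best candidates will separate handled mice from both undisturbed groups and persist with supplementation. Anything fasting reproduces may be metabolic. I'll note that weight matching and supplementation still await validation.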